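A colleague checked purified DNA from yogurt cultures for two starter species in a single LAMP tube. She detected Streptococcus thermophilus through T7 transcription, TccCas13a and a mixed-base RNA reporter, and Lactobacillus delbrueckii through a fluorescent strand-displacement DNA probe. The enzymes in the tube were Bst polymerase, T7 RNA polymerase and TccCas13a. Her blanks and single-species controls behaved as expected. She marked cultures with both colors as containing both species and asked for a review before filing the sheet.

Her interpretation is sound. A mixed-base RNA reporter becomes suspect when it shares a tube with activated Cas12b, which can cut it and make one target look like two. That happens in some setups but not others, and anyone combining them should check by adding only the Cas12b target and watching the RNA channel. Her mixture contains no Cas12b, however. The DNA probe lights through strand displacement, which activates no second nuclease. With her routine controls in order, she can keep her reporters and file the sheet as written.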